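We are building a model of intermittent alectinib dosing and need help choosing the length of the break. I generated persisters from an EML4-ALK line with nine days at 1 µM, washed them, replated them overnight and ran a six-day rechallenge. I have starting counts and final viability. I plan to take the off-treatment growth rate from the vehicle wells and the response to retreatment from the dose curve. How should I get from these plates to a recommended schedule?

Measure when ALK phosphorylation returns before you fit either parameter. Alectinib's suppression can outlast an overnight wash, so your vehicle wells may have spent part or all of the assay inhibited. The model could then underestimate regrowth with active ALK and overestimate tolerance. Growth-rate correction will not rescue it, because it uses those same wells. Evidence on recovery timing is thin, and the size of the bias is unknown.

1. Repeat your exact wash and replating. Collect lysates on days 0, 1, 3, 7 and 15, making sure dosing and readout are covered.

2. Blot phospho-ALK and total ALK with untreated parental cells and persisters maintained on drug. Calling the phospho/total ratio r, calculate recovery = (r_washout − r_on-drug)/(r_parental − r_on-drug). Values near zero mean continued suppression, and values near one mean recovery. Do not rely on ERK or AKT, which EGFR/HER3 can reactivate while ALK remains off.

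3. Set assay length with a parental pilot. Alectinib can act slowly, so extend the assay or report IC30 if six days gives less than half-maximal inhibition.

4. Rechallenge parental cells, persisters kept on drug, freshly washed persisters and persisters at the earliest recovery time. Avoid waiting longer than necessary, since tolerance also reverses off drug.

5. Report change from time-zero counts beside vehicle-normalised viability, and corroborate tolerance with viability-normalised caspase activity.

6. Fit uninhibited growth only over intervals with verified ALK activity. Represent the delay between washing and recovery separately, and compare candidate breaks using the tolerance measured at recovery. That delay applies to your cultures and may differ in animals.

7. If the schedule will include a second compound, test it after recovery with and without alectinib, rechecking tolerance. If sensitivity and tolerance fade together, its dependence on ALK inhibition remains unknown.

Your current plates describe behaviour starting one day after washout, when ALK may still have been suppressed.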